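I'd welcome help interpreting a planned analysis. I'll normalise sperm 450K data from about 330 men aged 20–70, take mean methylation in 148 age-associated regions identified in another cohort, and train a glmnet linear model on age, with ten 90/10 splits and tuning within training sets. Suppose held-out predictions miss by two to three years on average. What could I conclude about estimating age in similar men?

Your predictors reflect the fraction of DNA methylated across each region. If they carried no age information, held-out predictions would sit near the mean age and miss by roughly 8 to 13 years, depending on your age distribution. An error of two to three years is far better, and choosing regions in another cohort and tuning within training sets protects against the main sources of leakage.

Averaging could discard information from individual sites, but neighbouring sites tend to change together, and averaging also reduces probe noise. Any loss is already included in your measured error. It could mean that a better model exists, but cannot make yours look falsely accurate.

Somatic DNA or array batch could also shift methylation. To explain this performance, though, either would have to track age very closely across independently chosen regions, which is unlikely unless samples were processed in age order.

You could conclude that these regional means estimate chronological age to about two to three years on average in similar men, with samples processed similarly. Some individuals will be missed by more, particularly near the ends of the age range. Performance in other laboratories or populations would need its own validation.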